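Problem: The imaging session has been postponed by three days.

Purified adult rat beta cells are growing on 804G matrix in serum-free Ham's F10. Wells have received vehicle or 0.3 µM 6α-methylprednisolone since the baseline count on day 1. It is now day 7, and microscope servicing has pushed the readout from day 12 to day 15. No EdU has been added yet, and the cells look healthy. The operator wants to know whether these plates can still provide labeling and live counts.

Keep the plates, continue treatment and move the EdU pulse to days 12–15. A postponement threatens this assay when it also postpones the first dose, since cells left untreated until day 6 can be viable yet no longer proliferate in response to glucocorticoid. These wells have had steroid since day 1. Treatment begun that early keeps bringing cells into cycle for about two weeks, so an ordinary extension is appropriate.

1. Renew the medium today and on days 10 and 13. Use Ham's F10 with 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. Include 0.3 µM 6α-methylprednisolone or matching vehicle each time.

2. On day 12, add 10 µM EdU to the labeling wells in both groups. Include it again at the day 13 medium change so that the pulse lasts the full 72 hours.

3. On day 15, fix those wells, develop the EdU signal and counterstain the nuclei. Calculate the labeled fraction in each well. Compare treated wells with vehicle wells fixed on the same day, because background labeling falls as cultures age.

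4. Stain the parallel, unfixed wells with Hoechst and propidium iodide. Image each whole well and count the live cells, which have intact nuclei and exclude propidium iodide. This count is needed because DNA synthesis alone does not prove that a population has grown.

5. Divide the treated live count by the day 15 vehicle count, and separately by the day 1 baseline. The second ratio helps distinguish expansion from better survival. Expect an increase of roughly one and a half times at this stage.

6. Record treatment as days 1–15 and labeling as days 12–15, and interpret the comparison normally. The new booking calls for neither a fresh isolation nor extra groups with different start days.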